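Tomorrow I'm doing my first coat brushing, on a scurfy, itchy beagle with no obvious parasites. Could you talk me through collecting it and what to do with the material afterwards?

Stand the beagle, with a dry coat, on a large sheet of white paper. Brush vigorously with a clean stiff brush or your fingertips for two or three minutes, both with and against the hair, concentrating on the back, rump and scurfiest patches. Follow with a flea comb and add whatever it catches. Wear gloves, as some mites bite people.

Fold the paper, tap the debris into the crease and lift off the loose hair, saving a few strands. Look with a hand lens first, because moving flakes suggest Cheyletiella. Then divide the material in two before adding any liquid.

Scatter one portion on white blotting paper, add three drops of water and let it dry for ten minutes, then tap off the debris. Flea dirt bleeds a red-brown halo, whereas grit does not. Do this even if the sample looks clean, as it shows traces that are easily missed under the microscope. Keep this portion away from oil, which stops the colour spreading, and leave out bloody crusts, which also stain.

Spread the other portion and the saved hairs thinly in a drop or two of liquid paraffin and add a coverslip. Several thin slides are easier to read than one thick one. Lower the condenser, scan the whole coverslip in overlapping rows with the 4x objective, and confirm at 10x. Cheyletiella has prominent hooked palps, and its small eggs are loosely bound to hairs by threads. Lice are larger, have six legs and cement their eggs firmly to the shaft. Flea dirt appears as dark red, comma-shaped or round particles. Record it as present if either the slide or the paper shows any.

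While you have the dog, press clear sticky tape onto parted, scurfy areas and stick it to a slide, as this can catch mites that brushing misses.

A negative brushing doesn't exclude fleas or mites, especially after a bath or treatment, so ask about both. If you find nothing, the next steps are skin scrapes for Sarcoptes and Demodex, stained tape cytology for yeasts and bacteria, and a parasite treatment trial.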